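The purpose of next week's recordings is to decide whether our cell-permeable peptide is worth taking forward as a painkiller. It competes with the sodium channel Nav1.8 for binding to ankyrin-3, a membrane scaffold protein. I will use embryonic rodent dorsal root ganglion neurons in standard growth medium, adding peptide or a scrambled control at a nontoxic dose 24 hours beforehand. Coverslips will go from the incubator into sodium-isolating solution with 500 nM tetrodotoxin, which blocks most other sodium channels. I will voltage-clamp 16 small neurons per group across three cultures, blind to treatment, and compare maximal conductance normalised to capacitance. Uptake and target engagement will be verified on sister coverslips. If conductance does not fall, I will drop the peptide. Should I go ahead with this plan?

Tetrodotoxin at 500 nM spares Nav1.9 and some Nav1.5 as well as Nav1.8, and embryonic neurons can express both. Their currents could dilute a real reduction. However, they activate at more negative voltages, and Nav1.8 usually dominates the resistant peak in small neurons, so they are unlikely to hide a substantial effect.

The peptide could disturb membranes as well as cross them, but a nontoxic dose and a scrambled control largely cover that. It could also wash out in the recording solution. Yet channels removed over 24 hours would have to be delivered and anchored again, which is unlikely to be completed during a prompt recording.

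The growth medium matters more, because besides keeping the neurons alive it sets their signalling state. Even with the nerve growth factor that embryonic cultures normally receive, it does not reproduce inflamed tissue. Mediators such as prostaglandin E2 increase Nav1.8 current through phosphorylation and delivery of extra channels to the surface. A peptide competing for a scaffold does not block the pore, so it lowers conductance only to the extent that channels depend on that scaffold at the time. If resting channels are held by other partners, while newly delivered ones need ankyrin-3, the peptide could engage its target, leave baseline conductance intact and still prevent sensitisation. That would be an attractive painkiller, yet nothing between incubator and recording would reveal it, and the sister coverslips would make the negative result look conclusive.

The plan should therefore change before it is used to drop the peptide. Whether ankyrin-3 acts this way is uncertain, but the risk of a false rejection is credible enough to justify one addition. Record peptide and scrambled groups both with and without a prostaglandin E2 challenge, confirming that the challenge raises conductance in the scrambled group. Abandon the peptide only if it neither lowers resting conductance nor blunts that rise.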